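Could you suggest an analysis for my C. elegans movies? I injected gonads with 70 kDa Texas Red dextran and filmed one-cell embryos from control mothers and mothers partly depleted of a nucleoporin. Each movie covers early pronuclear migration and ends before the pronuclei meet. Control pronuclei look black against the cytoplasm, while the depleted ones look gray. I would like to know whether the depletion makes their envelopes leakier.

Dextran accumulates in the worm embryo's spindle region after nuclear envelope breakdown, whereas polyethylene glycol (PEG) does not. At that stage, dividing by dextran can erase real protein enrichment, so PEG is the better starting reference. Your movies end before pronuclear meeting, ahead of breakdown, so dextran is appropriate.

Subtract background, divide mean pronuclear intensity by nearby cytoplasmic intensity, and compare the groups at matched stages, using one value per embryo. Measure well inside each pronucleus to avoid cytoplasmic blur. A higher ratio after depletion supports a leakier envelope.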